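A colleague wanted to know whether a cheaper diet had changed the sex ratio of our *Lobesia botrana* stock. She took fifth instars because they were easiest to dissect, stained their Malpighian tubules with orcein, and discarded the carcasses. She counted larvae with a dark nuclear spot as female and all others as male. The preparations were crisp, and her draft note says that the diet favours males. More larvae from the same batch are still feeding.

Sex the remaining larvae by looking for testes or ovaries before drawing any conclusion about diet. The spot is W chromatin, and in this species its visibility changes with age. Females show it clearly in the third instar, but in the highly polyploid nuclei of the fifth it is tiny or missing, however crisp the staining. Her male category may therefore contain females. She should keep the consistent positives as female, relabel the negatives as undetermined, and use third instars for future staining, with known females of that stage as controls.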